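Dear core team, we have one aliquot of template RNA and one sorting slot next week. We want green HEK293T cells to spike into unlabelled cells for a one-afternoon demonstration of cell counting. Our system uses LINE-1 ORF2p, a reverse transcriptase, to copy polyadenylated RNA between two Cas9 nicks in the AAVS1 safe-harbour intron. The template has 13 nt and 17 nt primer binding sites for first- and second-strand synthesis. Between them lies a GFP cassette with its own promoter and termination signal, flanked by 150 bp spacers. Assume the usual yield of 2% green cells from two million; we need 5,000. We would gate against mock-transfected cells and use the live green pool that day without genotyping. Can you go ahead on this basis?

Two percent of two million is 40,000 green cells, eight times what they need. Even if I recover only a quarter after harvesting, gating and sorting, they get 10,000. With one aliquot and one slot, though, I should check whether anything could make those cells unfit for the demonstration.

Compared with the mock, the transfected cells have received template RNA and may carry several kinds of product. Some could have the intended AAVS1 insertion, some a partial one, and some an insertion elsewhere, since I know ORF2p can act on polyadenylated RNA away from a chosen site. There might also be temporary expression from unintegrated material. Green therefore does not prove correct editing. But nobody is claiming that it does. A cell that fluoresces for any of these reasons is equally countable, and copies too truncated to express GFP simply fall outside the gate. Genotyping would change no decision.

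Could the design itself prevent expression? The cassette brings its own promoter and termination signal, so it does not depend on splicing into the host transcript. The primer binding sites and spacers could affect efficiency, but I am told to assume their usual yield, and nothing suggests this run differs from the usual one.

Could the green signal be false? Transfection stress and dying cells can raise autofluorescence, but mock-transfected cells provide a suitable baseline and we are collecting live cells. Promoter-driven GFP in HEK293T cells is normally easy to separate from that background. Sorting will also select the cells bright enough to distinguish from their unlabelled neighbours.

Finally, silencing, loss of transient expression or a growth disadvantage could shift the proportion of green cells over days or weeks. GFP is a stable protein, and a single afternoon leaves very little time for either fading or overgrowth.

I am confident that this will supply what the demonstration needs. I will tell them we can go ahead as proposed, sorting the live green pool for use that day without genotyping.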